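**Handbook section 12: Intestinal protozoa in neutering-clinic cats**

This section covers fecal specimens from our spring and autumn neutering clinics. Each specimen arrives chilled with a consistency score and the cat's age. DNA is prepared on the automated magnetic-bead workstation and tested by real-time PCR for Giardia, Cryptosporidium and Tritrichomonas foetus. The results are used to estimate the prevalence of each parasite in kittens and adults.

Loading feces directly is customary, but it can leave almost every extract inhibitory, understating prevalence.

1. In the hood, mix 100 mg with 1 mL of 2:1 chloroform:methanol to dissolve lipids.
2. Centrifuge and keep all solids, because DNA mostly stays there.
3. Dry at 40°C to remove solvent, then extract. Expect about three to four cycles less delay.
4. Initially compare known positives with and without washing, because supporting evidence is limited.
5. Check every extract with spiked control DNA, since some still need dilution or repurification.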